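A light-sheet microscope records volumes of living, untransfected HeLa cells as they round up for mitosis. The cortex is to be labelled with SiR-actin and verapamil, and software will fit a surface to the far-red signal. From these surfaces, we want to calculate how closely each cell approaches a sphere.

The telling detail is verapamil with SiR-actin in live HeLa cells. Sphericity is π^(1/3) × (6 × volume)^(2/3) / surface area, so blebs, which add surface, should lower it. SiR-actin stabilises filaments and can produce blebs and aggregates even at 100 nM over six hours. With verapamil, blebbing can begin within an hour. Accurate shapes therefore require a gentler label. Add the weaker-binding SiR-XActin at 0.5–1 µM two hours ahead, omit verapamil, and image without washing. The evidence comes from its developers, so compare blebbing with solvent-only cells in transmitted light.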